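Every established stock carries things that nobody chose it for, and we tend to blame their effects on our experiments.

Take mice bought to model slow retinal degeneration. The colony can hide a second, recessive mutation that routine genotyping misses. Pups inheriting two copies lose their retinas rapidly, and the intended mutation looks far more destructive than it is.

Or take a standard yeast plasmid, used when building a light-activated cross-linker into proteins. Beside its selection marker sits a stray transfer RNA gene, which reportedly reduces incorporation, possibly by misreading the target codon. Real protein contacts can then go undetected. Both stocks were trusted in a respect that nobody had examined.

Now consider a new job.

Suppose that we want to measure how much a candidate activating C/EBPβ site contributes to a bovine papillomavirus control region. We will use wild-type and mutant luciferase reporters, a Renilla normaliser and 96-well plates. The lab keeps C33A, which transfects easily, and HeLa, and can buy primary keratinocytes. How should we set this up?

Choosing cells for convenience means accepting whatever else they have gained or lost. The line is our colony or plasmid, and a missing partner protein would err as the yeast does, hiding something real. Here, though, we have no known culprit to breed out or cut away, so we must compare hosts.

In HPV18 and HPV33 reporters, activating C/EBPβ-site mutations can do almost nothing in C33A, yet lower activity about fourfold in HeLa. Scarcity of the chromatin remodellers BRM and BRG1 may explain this. Not every lab agrees, and for a bovine virus it is only a suspicion.

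So pilot your pair in both lines, and ideally keratinocytes, alongside a known activating-site HPV18 mutant and its parent. A response to overexpressed C/EBPβ won't qualify a host, since even C33A gives one. Measure your effect in cells where the known mutation lowers activity.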